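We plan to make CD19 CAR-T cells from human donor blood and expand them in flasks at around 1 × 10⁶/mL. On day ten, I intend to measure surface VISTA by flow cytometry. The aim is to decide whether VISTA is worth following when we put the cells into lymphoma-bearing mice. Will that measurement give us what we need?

No. Cultured human CAR-T cells have no detectable VISTA, yet they gain it after entering spleen or tumor in mice, so a negative flask sample would mislead you. Holding cells at 3 × 10⁶/mL in 96-well plates preserves VISTA on activated mouse CD8+ cells, which lose it within a day of dilution. That effect isn't established in human cells, and yours have none to preserve. Expand normally, then base your decision on CAR-T cells stained straight from spleen and tumor, with a viability dye and an isotype control.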